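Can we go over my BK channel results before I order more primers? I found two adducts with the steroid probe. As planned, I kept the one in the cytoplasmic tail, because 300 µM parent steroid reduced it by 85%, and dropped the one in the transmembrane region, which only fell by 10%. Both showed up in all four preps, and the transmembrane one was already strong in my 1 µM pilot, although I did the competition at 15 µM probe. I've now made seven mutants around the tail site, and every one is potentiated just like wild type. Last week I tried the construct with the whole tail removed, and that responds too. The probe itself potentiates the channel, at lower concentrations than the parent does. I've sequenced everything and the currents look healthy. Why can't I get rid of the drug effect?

You are probably mutating the wrong site, so hold off on more tail primers. The tailless channel still responds, which shows that the tail isn't required for potentiation, even if it binds steroid. My best bet is the transmembrane site you dropped.

That adduct appeared in all four preps and was strong at 1 µM, so 15 µM probe may have been far above saturation. The probe also appears more potent than the parent, and 300 µM steroid may be well above what stays free in solution. A 10% reduction is quite plausible for a real site under those conditions, while a site that binds the probe weakly would be easier to protect.

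Here is the order I'd work in:

1. Repeat the competition at 0.1, 0.3 and 1 µM probe, with and without the highest soluble parent concentration. Add 3 and 15 µM probe alone to check for a plateau, since linear growth would suggest weak or nonspecific binding. Preincubate for 20 to 30 minutes, match the solvent and keep irradiation short. Protection that grows as probe falls would support a shared transmembrane site. Its absence leaves the site unresolved, because the parent may be too weak or may fit alongside the probe, so go on to the mutants if labeling saturates. If solubility limits you, use a more potent, nonphotoreactive analog, with an inactive steroid as a control.
2. Dock both probe and parent near the adduct in an open-state structure, since the parent's pocket can lie one or two helical turns from the labeled residue. Order primers for that residue and three or four lining the pocket. Try alanine and tryptophan, since the labeled residue itself may contribute little to binding. If you only have the peptide, narrow down the position by MS/MS first.
3. Record concentration-response curves for both parent and probe in the full-length mutants. Compare shifts in half-activation voltage at fixed calcium, so that altered gating doesn't masquerade as lost sensitivity. Losing both potentiation and labeling with preserved gating would be strong evidence.

If those mutants respond normally and lose labeling, look for a site the probe missed by adding a chymotrypsin digest or moving the photoreactive group. If you coexpress a beta or gamma subunit, also test alpha alone, because some steroids act through auxiliary subunits. Keep your seven tail mutants, as they will make useful negative controls.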